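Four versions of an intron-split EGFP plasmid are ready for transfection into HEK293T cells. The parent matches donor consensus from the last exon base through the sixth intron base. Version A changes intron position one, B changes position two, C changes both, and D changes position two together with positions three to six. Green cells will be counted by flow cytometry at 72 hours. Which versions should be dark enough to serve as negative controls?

Write a cell's fluorescence approximately as F = b + kNs. Here b is background, N is plasmid copy number, s is the fraction of transcripts spliced productively, and k is the signal per copy at full splicing. A cell passes gate T when s exceeds (T − b)/(kN).

Transfection makes N large, so the required s is small. Predicting darkness for A and B assumes that one donor change drives s almost to zero. Yet both retain consensus flanks, which probably sustain enough U1 pairing to meet that low requirement. Expect substantial green populations from both, possibly approaching the parent's.

A second hit removes the remaining support. C loses both donor bases, and D loses one plus a flank, so both should be near background. Choose C as the control.

The inequality also shows that similar percentages can conceal different splicing efficiencies, so report intensity too. The model does not supply s, and the two-hit rule has been established only narrowly. Verify all four beside the parent, with a transfection marker and identical gates.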